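A marker is known to be specific only among the things it was tested against.

In the early chick retina, neurofilament-M is a traditional label for ganglion cells, the neurons that connect eye to brain. But precursors of the other retinal neurons briefly make it too, so the count comes out high.

In fly larvae, the genetic switch VGAT-Gal4 is meant to target neurons that release the transmitter GABA. It also operates in insulin-producing cells, whose effects on growth can then be credited to the wrong neurons. Both labels reach further than their reputations.

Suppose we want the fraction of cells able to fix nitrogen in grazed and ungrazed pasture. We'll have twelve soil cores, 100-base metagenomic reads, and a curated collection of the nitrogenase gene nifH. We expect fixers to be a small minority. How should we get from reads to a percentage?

It's tempting to let one identifier speak for a whole class, but in an unsurveyed mixture it also collects whatever resembles that class. Here nifH would be our stain, and fragments of other genes our unwanted precursors. We might overcount fixers and blur a grazing effect.

For this soil, that's only a suspicion. But with the marine C-P lyase pathway, phnJ can give ten times the abundance of its obligate partner phnI, and the opposite trend, despite curated references and tuned cutoffs. False matches are probably responsible.

So count nifH, nifD and nifK separately, after confirming that they co-occur in reference genomes. Correct for length and copy number, and normalise to universal single-copy genes. Report a percentage of fixers only if all three give similar values, point to the same lineages and respond alike to grazing.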